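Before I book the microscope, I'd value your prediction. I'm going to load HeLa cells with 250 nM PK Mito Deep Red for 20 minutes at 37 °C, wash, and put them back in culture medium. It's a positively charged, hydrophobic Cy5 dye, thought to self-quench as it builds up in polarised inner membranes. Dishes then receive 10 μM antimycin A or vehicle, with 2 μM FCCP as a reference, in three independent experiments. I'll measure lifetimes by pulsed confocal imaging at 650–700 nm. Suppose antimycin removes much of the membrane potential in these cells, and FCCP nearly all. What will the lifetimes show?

The prediction depends on how crowded the dye is. A polarised inner membrane concentrates the cation, and self-quenching adds a nonradiative decay route that shortens its lifetime. Depolarisation lets dye redistribute away from that membrane, relieving the quenching. Washing does not prevent this, since the dye already loaded can still move into the cytosol, other membranes and the medium.

Treated and vehicle cells also differ in mitochondrial pH, and agreement with FCCP would not cancel that error, because both drugs reduce matrix alkalinity. However, the shift is roughly half a unit to one unit, and an ordinary Cy5 chromophore has no group that titrates between pH 7 and 8. It would need a steep pH response in that interval to rival the relief of self-quenching, so direct pH sensitivity is an unlikely explanation.

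A second difference is the origin of the photons. After depolarisation, more will come from dye outside mitochondria, and Cy5 has a shorter lifetime in water than in a membrane. Reversing the result would require aqueous dye to supply much of the measured signal. That is unlikely for a hydrophobic probe imaged confocally, particularly with analysis restricted to mitochondrial regions. Autofluorescence is also low at 650–700 nm.

Antimycin should therefore lengthen the mitochondrial lifetime relative to vehicle, and FCCP should lengthen it as much or somewhat more. A rough expectation is an increase of a few tenths of a nanosecond, depending on the initial loading. The two drugs may give similar values because the lifetime plateaus once the dye is too dilute to quench itself, so the shift will not be proportional to the potential lost. Imaging at matched times after washing and treatment should show this ordering, even if the treated mitochondria become dimmer.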